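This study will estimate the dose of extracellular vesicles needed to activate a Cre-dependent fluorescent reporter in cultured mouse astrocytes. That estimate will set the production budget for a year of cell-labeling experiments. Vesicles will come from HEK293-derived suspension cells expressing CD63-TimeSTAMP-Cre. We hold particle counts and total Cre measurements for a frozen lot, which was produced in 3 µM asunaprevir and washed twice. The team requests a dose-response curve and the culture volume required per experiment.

**Rationale.** A useful dose estimate requires vesicles that contain released Cre. The stored lot is expected to hold almost exclusively anchored Cre, because removing asunaprevir and warming isolated vesicles does not restore cleavage. Dosing by its total Cre could make a production failure look like poor uptake by astrocytes. It will serve only as the uncleaved reference.

**Test material.** New lots will receive no asunaprevir between transfection and final purification. Loading should still occur, as sorting appears to outpace cleavage for some molecules. We will harvest at approximately 48 hours and freeze without maturation. If cloning time permits, we will also prepare the Synechocystis DnaB mini-intein version with C1A and S155D, which is expected to provide more free Cre.

**Lot selection.** Western blots will include producer lysates, equal particle numbers and an unanchored Cre control. We will quantify free Cre near 38 kDa and the fusion, near 100 kDa for TimeSTAMP. The cleaved fraction will be reported as free/(free + fusion), while free Cre per particle will determine which lot advances. Protease protection with and without detergent will verify luminal location. Poorly cleaved lots will be remade under revised conditions.

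**Dose response.** Astrocytes will receive serial particle dilutions with and without chloroquine, titrated around 50 µM to promote endosomal escape. Reporter activation and viability will be scored at 48 hours. Fusogen-bearing Cre vesicles will be the positive control. Required culture volume will equal the effective particle dose per well, multiplied by the number of wells, divided by purified particles per mL of culture. The estimate will apply only to the linker and chloroquine condition used.

**Limits.** The expected ranking rests on a narrow set of blots, so we will verify that cleavage is unchanged between 0 and 24 hours at 37 °C. Functional delivery is established only for intein vesicles with chloroquine. If no tolerated condition activates the reporter, we will not extrapolate a dose.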